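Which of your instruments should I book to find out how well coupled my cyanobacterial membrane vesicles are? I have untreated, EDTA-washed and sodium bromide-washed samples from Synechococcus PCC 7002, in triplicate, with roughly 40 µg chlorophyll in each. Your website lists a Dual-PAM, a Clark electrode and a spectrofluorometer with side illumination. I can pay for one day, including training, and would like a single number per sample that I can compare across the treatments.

Book the Clark electrode and measure the uncoupling ratio, which is the electron transport rate with uncoupler divided by the rate without it. Tight vesicles build a proton gradient that slows electron flow, so they speed up when it collapses, while leaky ones give a ratio near 1. The method is quick to learn, and the ratio is insensitive to small differences in chlorophyll loading.

Use 10 µg chlorophyll in 1 mL, which allows three runs per sample with some spare. A suitable buffer is 25 mM Tricine pH 7.8 with 5 mM MgCl₂, 10 mM NaCl and your usual osmoticum, at 30 °C. Add 0.1 mM methyl viologen and 1 mM sodium azide to inhibit catalase. Record one minute in darkness and two in saturating light, then inject 5 mM ammonium chloride and record two more. Subtract the dark drift from both oxygen uptake rates.

Allow two hours for training and calibration, and about five for duplicate runs of all nine samples. Start with untreated material, ideally a spare aliquot. A ratio around 1.5 or higher gives you room to see a difference. If it is near 1, try a few micromolar gramicidin before concluding that the vesicles are leaky, and rinse the chamber with ethanol afterwards because it sticks. Bring fresh samples on ice if possible, since freezing can uncouple them.

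Keep the absolute rates too, because the washes, especially bromide, can damage oxygen evolution and push the ratio towards 1 for that reason alone. EDTA also removes phycobilisome antennae, so check that the light saturates a washed sample too. If rates are very low, use 0.5 mM duroquinol with 10 µM DCMU for all samples, bypassing photosystem II.

The spectrofluorometer is the better choice if you already know that your untreated vesicles barely respond to uncoupler. Percentage quenching of ACMA fluorescence in the light detects gradients sensitively, though it also depends on vesicle volume and pumping rate. The Dual-PAM would need an appropriate accessory module, so I wouldn't spend your day on it.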